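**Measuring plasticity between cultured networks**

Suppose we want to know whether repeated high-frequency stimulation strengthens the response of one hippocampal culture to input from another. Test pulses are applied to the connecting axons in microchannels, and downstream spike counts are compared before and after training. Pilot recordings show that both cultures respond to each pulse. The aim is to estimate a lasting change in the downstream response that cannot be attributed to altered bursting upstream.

An axon stimulated along its length conducts in both directions, so each test response can include input from a burst triggered upstream. A plasticity estimate requires removing that burst while keeping the test pulse effective.

Upstream tetrodotoxin (TTX) can erase most of the evoked response, apparently by reaching the channel axons against the flow. Such a loss could hide potentiation or mimic depression, even while spontaneous downstream activity looks ordinary.

Instead, bathe the upstream culture in CPP and CNQX, each at 50 µM, which block glutamate receptors without stopping conduction. Maintain the downstream level about 2 mm higher and let the preparation settle for 20 minutes. Confirm that pulses now evoke network responses only downstream.

Take a new baseline under blockade, because the treatment itself can shift response timing. Then train, and divide the mean spike count at 10–300 ms by that baseline. This ratio includes downstream recurrent activity.

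Validation of the approach is limited, so follow untrained, treated cultures for equally long. Fading responses there suggest antagonist leakage, which could also impair plasticity.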